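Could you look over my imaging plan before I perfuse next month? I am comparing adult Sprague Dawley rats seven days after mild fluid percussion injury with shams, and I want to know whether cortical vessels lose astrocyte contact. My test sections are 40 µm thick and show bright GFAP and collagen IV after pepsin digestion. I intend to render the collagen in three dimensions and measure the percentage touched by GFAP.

Add a separate vessel label and render that instead. Even in healthy rats, segments with the most GFAP can be nearly invisible in the collagen channel after pepsin, so your rendering would tend to underestimate contact. Try a fluorescent dextran–acrylamide cast, perfused cold. Tomato lectin can label incompletely, and gelatin perfusion can reduce GFAP staining. That advice rests on sparse mouse evidence, so first verify in injured and sham rats that the cast is unbroken inside GFAP sleeves and that GFAP matches ordinary fixation. Then divide GFAP-contacted surface by the entire cast surface.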